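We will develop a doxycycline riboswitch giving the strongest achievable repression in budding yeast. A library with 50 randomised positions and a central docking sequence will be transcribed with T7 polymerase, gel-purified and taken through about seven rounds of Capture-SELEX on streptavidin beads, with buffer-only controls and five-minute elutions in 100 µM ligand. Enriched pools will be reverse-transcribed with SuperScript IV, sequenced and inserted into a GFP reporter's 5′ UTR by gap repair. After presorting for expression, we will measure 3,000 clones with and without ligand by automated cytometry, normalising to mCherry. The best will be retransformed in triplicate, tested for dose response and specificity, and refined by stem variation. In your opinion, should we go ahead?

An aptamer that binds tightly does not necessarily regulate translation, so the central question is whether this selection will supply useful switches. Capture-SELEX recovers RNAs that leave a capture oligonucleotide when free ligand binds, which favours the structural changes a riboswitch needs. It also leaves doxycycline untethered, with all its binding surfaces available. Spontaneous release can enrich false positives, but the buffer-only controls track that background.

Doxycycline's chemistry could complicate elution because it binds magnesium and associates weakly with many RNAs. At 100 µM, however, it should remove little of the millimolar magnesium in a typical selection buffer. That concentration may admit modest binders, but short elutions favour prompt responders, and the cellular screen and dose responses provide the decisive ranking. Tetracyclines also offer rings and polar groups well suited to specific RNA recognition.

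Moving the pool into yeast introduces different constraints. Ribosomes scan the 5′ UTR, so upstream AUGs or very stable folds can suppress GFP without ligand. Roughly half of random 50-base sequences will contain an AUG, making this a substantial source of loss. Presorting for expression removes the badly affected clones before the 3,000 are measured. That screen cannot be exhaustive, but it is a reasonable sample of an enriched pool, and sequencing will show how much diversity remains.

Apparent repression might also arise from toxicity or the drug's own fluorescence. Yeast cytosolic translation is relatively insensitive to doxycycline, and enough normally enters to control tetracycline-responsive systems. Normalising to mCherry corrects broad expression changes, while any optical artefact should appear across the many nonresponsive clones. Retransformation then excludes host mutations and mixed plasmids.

The screen can only rank what the selection passes to it, so what does capture demand that repression does not? Every surviving RNA must leave its docking sequence available for hybridisation. An aptamer that uses those bases in its own stable fold will tend to be lost in the washes, yet such a fold could be an excellent obstacle to scanning once ligand binds. The pools could thus yield many moderate switches while excluding the strongest, and neither buffer-only controls nor deeper screening would reveal the omission.

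How often this costs the best switch is uncertain. With maximum repression as the aim and 3,000 measurements available, a route that needs no docking is worth the effort. The project should go ahead with the library split between capture and a separate doxycycline-column selection of about ten rounds, eluted with free ligand. Because a column selects binders without requiring regulation, good switches may be rare there. Several hundred or more clones from its late pools should be measured individually, even if those pools show little repression on average.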